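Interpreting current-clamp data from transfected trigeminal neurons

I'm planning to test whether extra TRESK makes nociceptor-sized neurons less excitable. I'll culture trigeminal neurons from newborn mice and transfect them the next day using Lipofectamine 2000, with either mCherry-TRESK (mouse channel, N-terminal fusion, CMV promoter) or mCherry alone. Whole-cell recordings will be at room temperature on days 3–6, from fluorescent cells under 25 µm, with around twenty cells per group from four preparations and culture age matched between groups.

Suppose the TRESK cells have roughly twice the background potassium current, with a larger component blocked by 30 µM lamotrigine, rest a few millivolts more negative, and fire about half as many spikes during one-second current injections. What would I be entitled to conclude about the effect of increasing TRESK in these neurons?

TRESK is a two-pore-domain potassium channel that is open around the resting potential and carries outward current as the cell depolarises. Adding channels pulls the membrane towards the potassium equilibrium potential and lowers input resistance, so a given injected current produces less depolarisation. Because the resting cell is already fairly close to that equilibrium potential, a small hyperpolarisation can accompany a large fall in firing.

Your results would fit that mechanism well. The doubled background current indicates that the fusion protein yields functional channels at the surface. Lamotrigine is not specific for TRESK, and it also inhibits sodium channels, but you are using it to characterise the background current, and the spike comparison doesn't depend on it. A larger drug-sensitive component in cells that differ only by the added TRESK sequence is most simply explained by more TRESK current.

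One might wonder whether lipofection or several days in culture had changed excitability. Both can, but your controls receive the same reagent, express mCherry, meet the same size criterion and are recorded at the same age. Those effects are shared, so they offer no good explanation for a difference that comes with the expected potassium current.

You would be entitled to conclude that overexpressing TRESK increases background potassium current, modestly hyperpolarises the membrane and reduces evoked firing in small cultured trigeminal neurons from newborn mice. Under your recording conditions, roughly doubling that current goes with roughly halving spike output. Compare firing at the same injected currents, and show the results by preparation, accounting for that grouping in the statistics, since the cells come from four independent cultures. With the effect consistent across them, it is fair to say that extra TRESK is sufficient to make these nociceptor-sized neurons less excitable.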